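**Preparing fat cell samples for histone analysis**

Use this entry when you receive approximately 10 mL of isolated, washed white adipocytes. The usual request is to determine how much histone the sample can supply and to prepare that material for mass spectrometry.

A poor yield from isolated nuclei can wrongly suggest too few cells, when the isolation may have lost half the histone.

1. Bypass that loss by Douncing drained, whole cells in 0.33 M sulfuric acid, initially volume for volume. Most nonbasic proteins precipitate.
2. Spin for 10 minutes at 250 × g. Discard only oil, because both lower fractions may contain histones.
3. Remix and rotate for 2 hours at 4°C to finish extraction.
4. Remove debris (100,000 × g, 60 minutes, 4°C), then concentrate the dissolved histones with 25% trichloroacetic acid.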